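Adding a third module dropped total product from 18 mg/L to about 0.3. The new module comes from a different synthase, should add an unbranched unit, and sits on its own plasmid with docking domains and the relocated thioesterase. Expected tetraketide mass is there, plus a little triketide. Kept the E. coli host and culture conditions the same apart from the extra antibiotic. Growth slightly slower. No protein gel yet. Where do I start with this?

My best bet is poor expression or folding of the new module, followed by a bad handoff. The tetraketide shows it can work, and little free triketide doesn't exclude stalling, since the upstream thioesterase is gone.

Start with a gel of soluble and insoluble fractions beside the original strain.

- If the new module is scarce or insoluble, induce at 18 °C with 0.1 mM IPTG and recheck fusion boundaries.
- If upstream proteins dropped, check origin compatibility and lower the copy number. The original strain plus empty vector tests plasmid burden.
- If everything looks healthy, try a matched natural docking pair, such as DEBS2/DEBS3.

If docking changes nothing, suspect ketosynthase selectivity and choose a module whose natural substrate resembles your triketide. Feeding the triketide SNAC thioester tests acceptance independently of docking.

If you feed propionate, look for tetraketide 14 Da heavier before replacing the module, since methylmalonyl-CoA may outcompete scarce malonyl-CoA. Test supply by adding matBC (malonate import and activation) and 20 mM sodium malonate.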